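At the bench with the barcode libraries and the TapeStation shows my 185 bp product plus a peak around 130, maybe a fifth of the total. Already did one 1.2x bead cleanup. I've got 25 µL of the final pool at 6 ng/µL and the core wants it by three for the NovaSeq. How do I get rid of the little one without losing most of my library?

Do another bead cleanup at 1.0x. The 130 bp peak is probably adapter or primer dimer, which 1.2x partly retains and which clusters preferentially on a NovaSeq. I wouldn't go to 0.8x, because you'd lose much of the 185 bp product.

Bring the pool to 50 µL with 10 mM Tris and add exactly 50 µL of well-mixed, room temperature beads. Bind for five minutes, clear on the magnet, and save the supernatant. Wash twice with fresh 80% ethanol, dry for a minute or two without letting the pellet crack, and elute in 20 µL. Allow about 40 minutes including the TapeStation.

You have about 120 ng of real product, so even half of that gives 3 ng/µL, or about 25 nM. Check that against the core's minimum. If the yield is poor, add another 80 µL of beads to the saved supernatant to recover it.

Aim for about 1% dimer or less, and repeat the 1.0x if you have enough material. If it persists, a Pippin or a 4% E-Gel separates these sizes better, though gel extraction costs yield. Call the core while the beads bind, since they may be able to size-select it today.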